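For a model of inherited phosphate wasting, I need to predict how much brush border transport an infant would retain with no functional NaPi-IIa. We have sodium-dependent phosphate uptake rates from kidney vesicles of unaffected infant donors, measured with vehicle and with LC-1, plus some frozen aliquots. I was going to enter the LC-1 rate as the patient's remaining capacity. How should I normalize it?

Best answer: That rate would make your patient look too severely affected. LC-1 also eliminates NaPi-IIb/c activity, which the child would keep, so you would exaggerate the loss by around 20–40 percentage points.

Thaw your aliquots and compare sodium-dependent uptake under vehicle (V), the NaPi-IIa-selective blocker BAY-767 (S), and LC-1 (P) in one run. Enter S/V as the retained fraction. Within it, (S − P)/V represents NaPi-IIb/c and P/V represents non-SLC34 carriers. Infant data are sparse, so rely on your own measurements, and remember that vesicles cannot show compensation in a living child.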